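Samples can keep changing while they are held, so what survives depends on their surroundings. A vaccine protein that is stable in warm buffer can lose all detectable antibody binding within days in one adjuvant, an immune-boosting additive. The cause is unknown, but evidently a component's fate must be judged in the complete mixture.

**Exercise**

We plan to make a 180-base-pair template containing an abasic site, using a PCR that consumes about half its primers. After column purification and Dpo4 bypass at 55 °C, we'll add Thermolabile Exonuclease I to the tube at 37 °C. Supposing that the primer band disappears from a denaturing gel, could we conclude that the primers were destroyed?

**Solution**

No. The primers, like the vaccine protein, sit in a mixture that can alter them, although here the mechanism is known. Cooling lets them pair briefly, and Dpo4 can extend them into double-stranded dimers that resist the exonuclease. Either fate empties the primer band, so you could overestimate purity. Look for new bands between primers and template.

Digestion cannot be assumed to outrun extension. Unless primers are undetectable after PCR, column-purify straight after bypass to remove polymerase and dNTPs. Restore 1X ThermoPol buffer, digest with 0.5 µl of exonuclease per 100 µl for 4 minutes at 37 °C, inactivate for 1 minute at 80 °C, and purify again.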